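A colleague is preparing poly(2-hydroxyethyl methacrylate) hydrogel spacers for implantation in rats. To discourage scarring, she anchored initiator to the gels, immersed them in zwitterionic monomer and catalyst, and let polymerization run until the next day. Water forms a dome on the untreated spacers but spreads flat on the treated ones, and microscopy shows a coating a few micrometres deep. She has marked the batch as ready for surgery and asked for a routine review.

Most people would check wetting first and approve this batch, because hydrated surfaces are expected to resist fouling. However, a brush grown to this depth can roughen a gel and attract a capsule several times thicker than the bare material would. A flat water drop gives no warning of that.

Before surgery, she should scan treated and untreated spacers by optical profilometry at identical settings. A severalfold rise in RMS roughness means the batch should be remade. The essential change is to dissolve sacrificial initiator in the bath. The number of repeat units is approximately conversion × [monomer]/[free initiator], so 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate gives about ten at high conversion.

The new spacers should be no rougher than untreated ones and will probably wet much like them, so she should verify the graft by surface elemental analysis. Such short brushes can prevent encapsulation. Roughness is the likely explanation but remains unproven, and the evidence comes from mice, so her rats need bare controls for capsule frequency, thickness, and collagen.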